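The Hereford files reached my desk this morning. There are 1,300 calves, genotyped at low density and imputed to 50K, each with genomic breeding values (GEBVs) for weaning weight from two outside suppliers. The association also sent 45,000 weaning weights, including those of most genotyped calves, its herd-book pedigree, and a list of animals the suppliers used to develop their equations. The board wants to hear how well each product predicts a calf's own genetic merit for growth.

I'll estimate each accuracy as a genetic correlation using bivariate REML. My main decision concerns the GEBV residual. Zero looks natural for a sum of marker effects, yet imputation mistakes, swapped samples and wrong sires produce variation the herd book cannot explain. If GEBV heritability were one half, forcing that noise into the genetic term should cost me nearly a third of the correlation. Leaving out a positive residual covariance should bias it upward. I'll let the data determine both.

1. I'll remove the training animals' records, keeping ungenotyped relatives' weights and at least three pedigree generations.

2. I'll fit mean + animal + residual to each supplier's GEBV separately, since they weight error-prone markers differently. Heritability clearly under one sends me back to parentage, sample identity and imputation.

3. I'll pair each GEBV model with weight = fixed effects + animal + residual, using an unstructured genetic matrix G and pedigree relationships A in G ⊗ A.

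4. I'll free both residual variances, plus their covariance because calves have both observations. Starting values will be the univariate variances and small covariances, with at least 5% of GEBV variance in its residual. The only constraint will be positive definite matrices.

5. Where the data support them, I'll add maternal genetic and maternal permanent environmental effects for weight. G then becomes 3 × 3, including direct–maternal and GEBV–maternal covariances.

6. I'll compute cov(a,g)/√[var(a) × var(g)], taking a and g as the direct additive effects for weight and GEBV.

Should a GEBV residual converge to zero, I can fix it near zero and drop the residual covariance. Otherwise the free model stands. The biases I expect come from theory alone, so a constrained run will show how much the choice matters here.

The board gets each accuracy with its GEBV heritability and standard errors. I'll also ask which breeds were used in training, because free residuals cannot rescue an unsuitable equation or bad data.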